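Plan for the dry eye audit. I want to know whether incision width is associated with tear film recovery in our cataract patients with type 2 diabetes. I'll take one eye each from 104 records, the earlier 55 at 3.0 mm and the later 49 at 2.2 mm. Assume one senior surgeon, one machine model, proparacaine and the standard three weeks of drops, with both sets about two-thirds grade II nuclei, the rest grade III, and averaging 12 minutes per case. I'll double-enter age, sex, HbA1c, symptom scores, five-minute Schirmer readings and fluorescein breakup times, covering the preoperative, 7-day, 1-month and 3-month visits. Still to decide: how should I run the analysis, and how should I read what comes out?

The groups come from successive periods, so harder nuclei or longer operations in the earlier set could mimic an incision effect. Here, though, both have the same grade mix and 12-minute average, with the same surgeon, machine and drops. Those factors cannot plausibly explain a difference between them.

Each patient contributes one eye but four correlated visits, which calls for a repeated-measures analysis. I'll tabulate baseline characteristics, then fit a mixed model to the postoperative values, with a patient intercept, incision group, categorical visit and their interaction, adjusting for the preoperative value, age, sex and HbA1c. Breakup time will be primary, with symptoms and Schirmer readings secondary. I'll report differences at each visit with 95% confidence intervals and Holm-adjusted tests.

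A smaller incision cuts fewer corneal nerves, so any advantage should appear at 7 days and 1 month and narrow by 3 months. Intervals spanning zero would mean no clear difference. Longer breakup times at 2.2 mm, supported by higher Schirmer readings and fewer symptoms, would mean that the smaller incision is associated with faster tear film recovery in these patients.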